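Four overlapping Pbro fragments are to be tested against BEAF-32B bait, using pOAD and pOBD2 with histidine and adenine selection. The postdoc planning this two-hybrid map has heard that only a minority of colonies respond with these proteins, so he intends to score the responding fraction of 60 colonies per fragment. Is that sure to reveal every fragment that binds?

**1. What should he expect?**

Only 5–10% of colonies respond with full-length Pbro, and about 20% at best with a fragment. A handful of blanks settles nothing.

**2. Will 60 guarantee detection?**

No, though counting is the best place to start. Sixty gives a 95% chance of at least one responder at a 5% rate, but a fragment responding more rarely could escape.

**3. How should he proceed?**

He should first compare about 100 unpooled parent-pair colonies with 100 of each empty-vector control. If responders exceed background, he should count the fragments, confirm positives by retransformation and pull-down, and call 0/60 "not detected".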